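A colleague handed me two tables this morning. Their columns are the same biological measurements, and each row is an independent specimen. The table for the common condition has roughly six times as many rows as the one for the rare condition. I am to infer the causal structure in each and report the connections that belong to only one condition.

Tables like these arise because people collect whatever specimens are available, and the common condition accumulates faster. Its extra rows let an algorithm see fainter connections, so if I just overlay two graphs, some shared connections will pass for differences.

My instinct is to even up the rows, but whether that helps depends on which list I am making. For common-only connections, I need all the power that table has, and thinning it usually costs more than it corrects. I will bootstrap each table at its original size and score f(common) − f(rare), where f is the share of fits showing the connection. Some faint shared ones will slip through.

For rare-only connections, thinning the common table takes nothing from the evidence for presence. I will repeatedly sample it without replacement down to the rare table's size and score f(rare) − f(common, thinned), reusing the rare bootstraps. AUROC should be as good or better.

Evidence beyond sparse linear Gaussian systems is limited, so I will test both lists and set thresholds on simulated pairs with my row counts.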